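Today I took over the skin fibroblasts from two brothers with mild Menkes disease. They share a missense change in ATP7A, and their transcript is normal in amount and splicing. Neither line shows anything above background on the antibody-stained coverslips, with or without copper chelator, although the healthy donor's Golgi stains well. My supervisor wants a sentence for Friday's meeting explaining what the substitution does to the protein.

I cannot write "degraded" from these coverslips. Native ATP7A shows up mainly because it is concentrated in the Golgi, so a full complement dispersed through the cell could look equally blank. Given the normal RNA, dispersal is my first guess, although the evidence for that preference is limited.

I will run a Western blot of both lines beside healthy and ATP7A-deleted cells, loading equal protein. Normal bands will mean that the protein is present but fails to concentrate in the Golgi. Only weak or missing bands would send me after instability.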